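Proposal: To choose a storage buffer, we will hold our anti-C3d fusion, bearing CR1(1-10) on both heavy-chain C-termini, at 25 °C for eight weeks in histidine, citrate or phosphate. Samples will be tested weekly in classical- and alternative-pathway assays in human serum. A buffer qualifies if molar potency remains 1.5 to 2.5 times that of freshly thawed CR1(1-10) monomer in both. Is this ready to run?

Review: One acceptance window, derived from the number of active parts, is being applied to two different assays. Tethered parts can reinforce one another wherever their targets are near enough to be held simultaneously. An assay that permits this rewards the connection as well as the parts.

The alternative pathway probably does so, since its convertases sit on patches of C3b. Intact fusion would overshoot your window there, while material that had lost its pairing could fall into it. You might select the most damaging buffer.

Revise the criterion before starting. This construct's advantage over monomer is about 6- to 12-fold in the alternative pathway, with no comparable synergy in the classical pathway. Calculate monomer IC50 divided by fusion IC50, in moles of intact protein on the same plate. Begin with windows of 4-15 for alternative and 1-3 for classical activity, treating these as judgments to be replaced after repeated runs of verified material. If the alternative ratio drifts toward 1-3 during storage, examine that sample for cleavage, however steady its classical result.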